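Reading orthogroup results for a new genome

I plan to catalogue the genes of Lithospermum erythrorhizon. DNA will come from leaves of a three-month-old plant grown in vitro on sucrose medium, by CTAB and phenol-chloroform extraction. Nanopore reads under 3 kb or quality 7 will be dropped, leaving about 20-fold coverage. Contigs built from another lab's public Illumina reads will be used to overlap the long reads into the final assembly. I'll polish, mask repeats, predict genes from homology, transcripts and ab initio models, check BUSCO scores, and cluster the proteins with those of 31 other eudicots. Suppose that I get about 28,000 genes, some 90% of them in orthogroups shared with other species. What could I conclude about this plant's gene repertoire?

Your extraction relies on tissue that yields clean, long DNA, mostly from the plant itself. Lithospermum makes shikonins and other phenolics that could interfere, but the shikonins are concentrated in roots, and CTAB with organic extraction suits young leaves. Growth in vitro also reduces microbial DNA. Poor extraction would show up as low yield or short reads, and you have 20-fold coverage after filtering, so I wouldn't expect this to distort the catalogue.

Hybrid assembly is most straightforward when both read sets come from one fairly homozygous individual. Yours come from different plants, and you can't assume low heterozygosity. Ordinary variation within a species is small enough for the contigs to anchor long reads, although polishing may introduce the other plant's alleles, and divergent haplotypes or recent duplicates may be split or collapsed. That matters for particular sequences and copy numbers, but it would take far greater divergence to change which families most proteins belong to. Mapping the Illumina reads to a Nanopore-only draft would check for an unexpectedly distant or mislabelled source, and duplicated BUSCOs together with read depth would flag retained haplotypes.

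The shared percentage also depends on annotation. Homology evidence favours conserved genes, while fragments, residual frameshifts and unmasked transposons inflate the unshared group. These could plausibly move the figure by several points and account for a good part of the remaining 2,800 or so models. They could hardly manufacture about 25,000 proteins with recognizable relatives, especially with transcript support and good BUSCO recovery.

Provided completeness is good, you could conclude that this plant has a gene count typical of eudicots and a repertoire drawn overwhelmingly from families shared with them. The plan supports that as a draft catalogue. Treat the remaining 10% as candidates for lineage-specific genes, and verify individual expansions or absences against the long reads before interpreting them.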